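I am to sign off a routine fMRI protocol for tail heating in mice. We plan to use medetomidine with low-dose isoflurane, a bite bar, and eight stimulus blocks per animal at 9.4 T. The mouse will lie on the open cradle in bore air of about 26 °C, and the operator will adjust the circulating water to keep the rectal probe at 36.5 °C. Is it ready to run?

I keep returning to the water. We control a temperature deep inside, but deliver the heat through a small part of the outside. In any such arrangement, the contact has to exceed the interior by the heat deficit divided by the contact's total conductance. Cooler surroundings or a smaller contact widen the gap, while the controlled reading stays exactly where it should.

Our deficit comes from an anesthetized mouse shedding heat into the bore, and our contact is a strip of belly. Heat nociceptors start firing at about 40–42 °C, so what we call rest could be a period of continuous noxious stimulation. That might suppress the tail response through diffuse noxious inhibitory control. I can't say that it will in fMRI, but I couldn't defend our baseline as neutral.

So I won't sign yet. Floor heating alone can take the underside to 44–47 °C with the back near 35 °C and the rectum normal. I'll calibrate fiber-optic probes in the magnet, since some read almost 5 °C low at this field. With rectal temperature settled, I'll log the interface over the pipe loop, at mid-trunk and at the front, each separately. Anything above about 39 °C means enclosing the mouse in air near 36 °C so that the floor can run cooler.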